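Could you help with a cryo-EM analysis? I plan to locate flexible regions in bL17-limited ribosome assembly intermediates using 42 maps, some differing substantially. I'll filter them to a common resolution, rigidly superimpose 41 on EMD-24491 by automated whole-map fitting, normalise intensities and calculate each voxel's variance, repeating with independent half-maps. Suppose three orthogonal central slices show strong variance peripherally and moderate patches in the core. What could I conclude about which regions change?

I first ask what differs between each map and the reference besides local motion. These intermediates can lack whole blocks of density, and whole-map fitting maximises overall overlap, so it may shift or tilt an unchanged core to accommodate those differences. A two-degree error moves density 50 Å from the axis by about 1.7 Å, enough to create variance along sharply defined RNA helices. A few badly fitted maps could do more. That could plausibly explain moderate core patches, although small errors would hardly rival whole domains appearing and disappearing.

Would the half-maps expose this? Both halves have the same missing domains and should settle into the same biased pose, so their agreement only argues against noise.

I also doubt that normalisation cancels scale differences. If it uses whole-map statistics, an identical core gets different intensities in more and less complete particles. Finally, even real variance need not mean flexibility, since an absent component and a mobile one both lose density, and absence is expected during assembly.

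I would conclude that the strong, domain-sized peripheral signals probably mark differences in occupancy or conformation, but I could not yet call the core patches either real changes or stable regions. I would refit and rescale using a mask around the shared core, inspect all 41 fits, and recalculate variance throughout the volume, since three slices miss most of it. Patches that flank helices and fade after refitting point to misalignment. Those that persist and correspond to identifiable features changing in particular maps support real core remodelling.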